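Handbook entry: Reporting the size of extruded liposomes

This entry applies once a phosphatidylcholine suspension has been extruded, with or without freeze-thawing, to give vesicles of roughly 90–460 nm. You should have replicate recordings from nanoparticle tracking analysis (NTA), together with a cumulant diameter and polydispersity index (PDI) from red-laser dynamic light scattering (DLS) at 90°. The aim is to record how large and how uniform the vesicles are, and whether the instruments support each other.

Both datasets arise from Brownian motion. NTA follows individual vesicles and weights them by number, whereas DLS analyses fluctuations in their combined scattering and weights them by intensity.

1. **Leave each result in its own weighting.** This choice matters most. Thin-shell conversion of NTA to intensity typically puts the relative variance about 40% below the PDI, so a broad preparation can pass as monodisperse. It does little to align the means. The likely cause is that the weight suppresses both small and large vesicles, and it cannot replace particles the camera missed.
2. **Estimate the NTA distribution by iterative maximum likelihood.** Start flat, and iterate until chi-squared between the measured and predicted mean squared displacement histograms changes by less than 1%. Direct sizing of tracks mistakes sampling noise for width. Imposing a lognormal tends to remove a fifth to a third of the relative variance, so allow it only when its likelihood is comparable.
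3. **Calculate pᵢ = Nᵢ/ΣNᵢ from the bin counts.** Fractions make recordings with different totals comparable.
4. **Set m = Σpᵢdᵢ beside the cumulant diameter,** where dᵢ is the bin diameter. DLS favours brighter particles, so m is commonly up to 20% smaller. Near a PDI of 0.3, it may be 25–40% smaller.
5. **Set RV = Σpᵢ(dᵢ − m)²/m² beside the PDI.** Both describe relative spread. They usually differ by no more than 0.05 in either direction, and occasionally by 0.08.
6. **Report both pairs for every replicate, naming the weightings.** Base the uniformity verdict on RV and PDI jointly, because neither is known to be the true width.
7. **Investigate larger differences.** Run monodisperse beads on both instruments to expose faults, and inspect the sample for aggregates.

This guidance is empirical and narrowly based. For other angles or particles, try both weightings against DLS on several preparations before adopting one.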